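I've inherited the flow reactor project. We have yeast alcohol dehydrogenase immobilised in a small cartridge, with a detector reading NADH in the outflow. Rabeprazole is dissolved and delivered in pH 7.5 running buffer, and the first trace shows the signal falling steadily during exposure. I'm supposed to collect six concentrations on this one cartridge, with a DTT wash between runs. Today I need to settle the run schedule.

My schedule depends on that wash restoring the enzyme. I would expect it to with the disulfide made by acid-activated drug, but nothing in this flow path is acidic. Unactivated drugs of this family can leave cysteine adducts that survive DTT, probably through a carbon-sulfur bond at benzimidazole C2. Each run would then inherit the previous run's losses.

I'll test regeneration on spare beads first. I'll expose separate portions until about 75%, 50% and 20% of the signal remains, give each 5 mM DTT for 15 minutes, rinse, and read again. Drug-free beads will get the same washes to reveal leaching or drift.

A trace that merely levels off tells me that exposure has ended. I need it to climb. I'll also compare free thiols on thoroughly rinsed beads before and after reduction, since leftover DTT would react with Ellman's reagent.

If signal and thiols both return fully, I can reuse the cartridge. If both stay low, I'll suspect a resistant adduct and pack fresh beads for every concentration. This chemistry is too little explored for me to predict which outcome my enzyme will give.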